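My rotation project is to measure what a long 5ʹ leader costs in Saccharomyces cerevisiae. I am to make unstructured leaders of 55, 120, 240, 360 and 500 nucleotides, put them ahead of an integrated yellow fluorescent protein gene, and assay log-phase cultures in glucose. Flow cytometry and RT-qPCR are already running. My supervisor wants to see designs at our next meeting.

Before optimizing anything, I must exclude the cytosine-rich motifs reported to repress initiation. If I merely minimized folding and truncated the winner, they could pile up in the longer leaders and inflate the apparent length cost severalfold. I will filter them and upstream start codons from every position, including joins. Allowing no adjacent cytosines would cover the implicated motifs, though that shortcut remains unproven.

All five constructs also get identical first 45 nucleotides and start contexts, to keep recruitment and start recognition comparable. I will evolve the interior toward low pairing and varied subsequences, check each length by whole-mRNA partition function, and chart composition, motifs and adenine-rich tracts.

I will add a separately designed 360-nucleotide leader to catch quirks, plus a version with a cap-distal hairpin to test dependence on scanning.

With start sites verified, I anticipate that the longest leader will give about half the fluorescence per mRNA of the shortest, although my reporter may differ. A far larger drop, a plateau or an upturn will send me back to rewrite the suspect segment at the same length before I say anything about scanning.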